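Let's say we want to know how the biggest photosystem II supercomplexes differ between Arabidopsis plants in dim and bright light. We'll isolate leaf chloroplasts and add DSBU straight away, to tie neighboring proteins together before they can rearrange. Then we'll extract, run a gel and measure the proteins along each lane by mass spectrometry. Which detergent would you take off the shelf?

Most of you will say digitonin, and if we were cross-linking after extraction, you'd be right. But put DSBU in first, and that lane fades as the dose climbs. Surprisingly, SDS, the detergent you were taught to keep away from complexes, gives more protein and cross-links between two and nine megadaltons. That edge is only thinly documented, so run a mild extract next to it. And SDS may make ordinary complexes look huge. So use about one millimolar DSBU, extract with one percent SDS, and write "apparent" before every mass.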